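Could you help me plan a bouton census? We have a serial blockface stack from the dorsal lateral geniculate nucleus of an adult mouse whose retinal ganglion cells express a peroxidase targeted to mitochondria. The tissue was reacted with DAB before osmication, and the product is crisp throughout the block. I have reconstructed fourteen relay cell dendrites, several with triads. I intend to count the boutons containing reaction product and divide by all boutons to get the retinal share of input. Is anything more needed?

Your plan is sound. Retinal counts can become inflated when origin is inferred from large size and pale mitochondria in unlabeled tissue. The dendritic terminals of interneurons, called F2 boutons, can share both features, so each candidate then has to be searched for incoming synapses and traced toward its parent. In your mouse, the peroxidase identifies ganglion cell terminals directly. Geniculate interneurons do not express it, so you can skip that screening, even at the triads.

1. Write down what counts as reaction product, using labeled retinal axons as a positive reference and relay cell mitochondria as a negative one.
2. List every bouton that synapses on the fourteen dendrites, whatever its size. Call the total N.
3. Follow each bouton through consecutive sections and score it as labeled or unlabeled.
4. Keep boutons without mitochondria in N. Because your marker is mitochondrial, score these from the nearest mitochondria in the parent process. Leave them unresolved if that process exits the stack first.
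5. With L labeled boutons, report L/N. If U remain unresolved, also give (L+U)/N as the upper value.
6. Break the result down by branch order and by dendrite type, separating those with triads from those without, since their retinal shares may differ considerably.

As with any genetic marker, state how completely it covers the ganglion cell population, because terminals from cells that lack it will be missed.

If you later work with unlabeled blocks, bear in mind that the evidence for confusing F2 and retinal boutons is limited and varies between labs. You could check it then by scoring known interneuron terminals blind. For this stack, go ahead and count the label.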